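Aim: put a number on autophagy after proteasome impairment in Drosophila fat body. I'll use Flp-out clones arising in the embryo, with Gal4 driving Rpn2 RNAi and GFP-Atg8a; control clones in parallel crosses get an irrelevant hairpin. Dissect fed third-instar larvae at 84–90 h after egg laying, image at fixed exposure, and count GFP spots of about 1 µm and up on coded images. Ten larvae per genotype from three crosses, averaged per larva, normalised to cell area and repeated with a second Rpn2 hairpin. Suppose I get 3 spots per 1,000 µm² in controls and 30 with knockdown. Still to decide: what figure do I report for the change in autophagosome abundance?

The arithmetic gives tenfold, but that describes autophagosomes only if a GFP spot means the same thing in both genotypes. The reporter marks autophagosomes because Atg8a is lipidated onto their membranes. It also binds Ref(2)P, the fly p62, without needing any membrane.

Could the spots be aggregates? That would require abundant aggregates that recruit the reporter, and this experiment supplies the conditions. Rpn2 has been depleted for days, so ubiquitinated proteins and Ref(2)P will accumulate in inclusions, while Gal4 provides excess GFP-Atg8a to be captured. Such inclusions readily reach 1 µm or more, so the size cutoff won't exclude them. They arise specifically in knockdown cells and push the count upward. They could account for a few or nearly all of the 27 extra spots per 1,000 µm².

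Coded images, fixed exposure and replicate crosses make the count reliable, but cannot identify the objects. The second hairpin will produce the same aggregates. Autophagy may well increase, but these images cannot say by how much.

To separate the possibilities, repeat with lipidation-defective GFP-Atg8a lacking the conjugated glycine, since spots formed by that reporter reveal membrane-independent recruitment. Co-staining for ubiquitin and Ref(2)P will help, although real autophagosomes carry both as cargo. Count double-membrane structures by electron microscopy for abundance. For delivery to lysosomes, score red-only puncta with tandem mCherry-GFP-Atg8a, or use Lysotracker, and check that the signal depends on Atg1.

I should report no fold change in autophagosome abundance from these data. The supportable figure is a tenfold increase in GFP-Atg8a-positive structures, from 3 to 30 per 1,000 µm², probably including many protein aggregates.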